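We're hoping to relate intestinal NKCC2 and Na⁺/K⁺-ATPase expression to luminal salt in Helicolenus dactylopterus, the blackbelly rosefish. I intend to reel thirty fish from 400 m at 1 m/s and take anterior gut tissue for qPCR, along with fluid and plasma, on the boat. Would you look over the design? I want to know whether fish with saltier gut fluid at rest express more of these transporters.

Take your main tissue and fluid pairs from fish recovered at 6°C, keeping boat samples for comparison. On landing, anterior Na⁺ exceeds three times the recovered level, osmolality runs about 50% higher and Mg²⁺ is lower, so your predictor may not reflect resting conditions.

Budget for weeks of holding with daily water changes, and stagger dissections to confirm a plateau. Then expose equally fasted, recovered fish to seawater carrying a non-absorbed tracer. Sample half undisturbed and half right after a tow mimicking your ascent's length and warming.

Why is the fluid so salty on landing? Most likely seawater enters during capture, adding sodium and diluting the magnesium that the gut has concentrated. That mechanism still needs confirming, which is the tow's purpose.

If towing alters nothing, feeding, pressure or decompression may be responsible, so analyse both sets separately and present neither as the wild baseline. If tracer and Na⁺ rise while Mg²⁺ drops, treat boat samples as affected by capture and run your regression on the recovered fish.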